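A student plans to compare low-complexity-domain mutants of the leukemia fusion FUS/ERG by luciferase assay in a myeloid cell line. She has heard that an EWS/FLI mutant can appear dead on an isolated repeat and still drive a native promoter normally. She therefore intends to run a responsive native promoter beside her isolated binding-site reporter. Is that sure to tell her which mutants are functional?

A hasty reading could label a partly active mutant dead from the isolated sites, or fully functional from the native promoter.

Question 1. Must her reporters disagree?

No. The discrepancy is established for the EWS/FLI mutant DAF at NR0B1 in HEK293-EBNA cells. Another fusion, promoter or cell line may behave differently, so she has a reason to check.

Question 2. What does the second reporter gain her?

It can reveal activity that the isolated sites miss. She should run every mutant on both, with wild type, empty vector and a domain deletion at comparable protein levels. She calculates F as firefly/Renilla relative to empty vector, and can score each reporter separately as (F_mutant − 1)/(F_wild-type − 1).

Question 3. Would a full native score settle the matter?

It would not. DAF matches wild type there, yet activates only about half as many microsatellite targets in sarcoma cells and fails to restore colony formation. She should use both reporters to choose candidates, and claim full function only after testing endogenous targets and transformation.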